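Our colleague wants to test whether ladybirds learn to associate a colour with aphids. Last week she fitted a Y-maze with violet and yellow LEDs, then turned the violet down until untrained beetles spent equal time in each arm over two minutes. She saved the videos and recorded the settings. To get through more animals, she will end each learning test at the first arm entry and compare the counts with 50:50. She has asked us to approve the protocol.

The calibration does not yet justify 50:50. Time in an arm is roughly the fraction entering multiplied by their mean stay. If beetles linger in violet, she may have dimmed it until most enter yellow first, which would look like learning in the group trained to yellow. Whether ladybirds behave this way is unknown, so she should check.

She should score first entries in her videos and plot each arm's occupancy every second. Curves that separate and cross indicate cancelling biases. Unequal leaving fractions when each light is shown alone are another warning.

Most importantly, she should calibrate on first entry, using the test's own stopping rule. She can run several intensity ratios, fit the fraction entering violet first against log ratio, and take the ratio giving 0.5. Fresh beetles should then give a confidence interval within a preset margin.

If entry and time balance at different ratios, she should change colours or compare trained beetles with measured control behaviour. Controls need identical light exposure, because exposure alone can shift preference.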